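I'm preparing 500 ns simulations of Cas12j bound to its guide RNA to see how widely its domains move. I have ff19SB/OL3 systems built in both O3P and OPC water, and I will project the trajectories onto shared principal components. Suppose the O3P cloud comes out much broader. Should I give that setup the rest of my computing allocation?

No. With those force fields, polarizable O3P disorganizes some proteins in RNA complexes within hundreds of nanoseconds, long loops and termini first. An unraveling protein broadens the cloud too.

Fixed-charge OPC keeps Cas12j's overall fold over your timescale, although it disrupts some intricate RNA folds and at least one protein-RNA interface in microsecond simulations. Build matched ff14SB/OL3 replicas in SPC/E, and compare native protein, interface and RNA tertiary contacts from beginning to end. View any region that repeatedly loses contacts for good while the reference keeps them, since that is probably damage. Spend the allocation on OPC and SPC/E.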